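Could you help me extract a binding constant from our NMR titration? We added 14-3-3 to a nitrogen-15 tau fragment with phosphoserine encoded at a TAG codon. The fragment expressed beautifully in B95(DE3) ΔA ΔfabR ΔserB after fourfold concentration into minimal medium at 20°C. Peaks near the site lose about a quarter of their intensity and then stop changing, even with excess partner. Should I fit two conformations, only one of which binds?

You used concentrated, cool cultures of a strain without release factor 1. Under those conditions, near-cognate tRNAs can put ordinary residues at TAG in up to 90% of the product without hurting yield. Your nonbinding conformation may simply be protein without phosphoserine, so hold off fitting.

First, run Phos-tag against unphosphorylated tau fragment and calculate shifted/(shifted + unshifted) intensity. A value near one quarter would explain the plateau. Use mass spectrometry to distinguish substitutions such as glutamine from dephosphorylation, which leaves serine and removes 80 Da.

If misreading is confirmed, remake the sample. Seed complete labelled medium, such as Celtone complete, at 1:100 from a fresh non-inducing starter. Add 1 mM IPTG at OD600 0.6–0.8 and express at 37°C, never concentrating the cells. Aim for roughly 80–90% phosphorylation. Your site may behave differently, so compare 25, 30 and 37°C unlabelled beforehand, putting phosphate content ahead of yield.

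Recheck the new batch, try ion exchange on any troublesome remainder, and repeat the titration. Fit using total fragment concentration multiplied by the measured phosphorylated fraction.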